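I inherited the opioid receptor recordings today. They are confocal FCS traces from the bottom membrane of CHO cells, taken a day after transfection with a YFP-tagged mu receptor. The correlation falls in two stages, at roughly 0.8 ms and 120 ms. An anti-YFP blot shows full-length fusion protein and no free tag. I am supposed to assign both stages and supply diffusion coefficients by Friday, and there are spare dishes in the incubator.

My instinct is to write off 0.8 ms as YFP flicker, since lateral membrane diffusion is far slower. But the blot only argues against cleaved tag. Intact receptor on internal membranes also crosses a focus that reaches well into the cytoplasm, and an exponential would disguise it as dark molecules.

I will therefore sum a surface term, (1 − f)/(1 + τ/τslow), and an interior term, f/[(1 + τ/τfast)√(1 + τ/(s²τfast))], with s fixed at the calibrated axial-to-lateral ratio. I will multiply by [1 − T + T·exp(−τ/τT)]/N and add an offset. The photophysical time τT starts at 5–10 µs and must stay far below τfast.

Before batch fitting, I need those spare dishes. If doubling the pinhole diameter lengthens τfast, it is diffusion. If nothing changes, flicker was right. Focusing further into the cell should also raise the fast share f without changing either coefficient.

Each coefficient follows from D = w₀²/(4τD), with w₀ the lateral radius. If the checks pass, I will write "fast intracellular diffusion," because vesicles are an unproven carrier.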